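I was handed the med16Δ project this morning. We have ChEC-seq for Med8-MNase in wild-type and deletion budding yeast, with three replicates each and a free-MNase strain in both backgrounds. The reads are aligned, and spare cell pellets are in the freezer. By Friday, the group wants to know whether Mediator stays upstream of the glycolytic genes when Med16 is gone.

Before I divide by those controls, I need to know whether they are equivalent. The deletion could raise free-MNase expression or open chromatin, and the extra promoter signal can survive depth scaling. A doubled control would have me reporting halved binding when nothing had left.

So I'll blot the pellets for both enzymes and overlay the scaled control tracks. If either check differs by genotype, I need a denominator from the fusion's own library. Transcription end sites (TESs) fit, being accessible, normally free of Mediator, and digested in the same tube.

For each gene, I'll sum the 500 bp upstream of the transcription start, minding strand (U), and the 500 bp centered on its TES (T). After converting to counts per million and averaging concordant replicates, I'll take E = log2(U/T), then mutant E minus wild-type E.

Free MNase gets its own E, plotted alongside and never subtracted. It should stay low and steady, well below the wild-type fusion. If it moves as much as Med8, I can't claim a binding change. Friday's answer will cover the glycolytic set, since single-gene calls aren't validated.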